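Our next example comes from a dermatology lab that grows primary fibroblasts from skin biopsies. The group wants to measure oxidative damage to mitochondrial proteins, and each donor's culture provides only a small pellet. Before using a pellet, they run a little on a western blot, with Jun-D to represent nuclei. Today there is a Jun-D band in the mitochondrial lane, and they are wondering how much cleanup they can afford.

The usual response is to spin again until the band disappears, but that could use up the sample without shifting the band. Jun-D and c-Jun are mitochondrial residents in some human cells, and in primary fibroblasts there is evidence of binding to mitochondrial DNA. So leave the centrifuge alone and probe equally loaded fractions for histone H3, which tracks nuclear chromatin. If the nuclear lane is strong and the mitochondrial lane stays essentially blank on a long exposure, no nuclear cleanup is needed. Spin again only for clear H3.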